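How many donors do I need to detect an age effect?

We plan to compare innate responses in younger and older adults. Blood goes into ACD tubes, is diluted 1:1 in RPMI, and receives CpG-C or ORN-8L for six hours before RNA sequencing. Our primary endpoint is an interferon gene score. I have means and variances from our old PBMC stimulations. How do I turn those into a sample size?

A calculation from those numbers could power your study for a response that barely occurs. Both agonists are oligonucleotides. Although they induce interferon in PBMCs, in six-hour ACD blood you should expect mainly IL-1/NF-κB genes, with weak or absent interferon genes. Extra donors would not rescue that endpoint.

If interferon is the question, switch to the small molecule R837 or R848, which can induce it in this matrix. R848 adds inflammation too. If you specifically need TLR9-driven interferon, stay with PBMCs.

The evidence is limited and results differ between labs, so run a pilot first. Titrate both oligonucleotides in blood and PBMCs from the same donors, with R848 to confirm interferon production and recombinant IFN-α to confirm responsiveness. Score IFIT1, ISG15, MX1, and RSAD2 separately from IL1B, IL6, TNF, and NFKBIA, each against the donor's unstimulated well.

Then choose a stimulus and matrix that actually give interferon. Calculate your sample size from the donor variance in that condition and the smallest age difference you care about.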